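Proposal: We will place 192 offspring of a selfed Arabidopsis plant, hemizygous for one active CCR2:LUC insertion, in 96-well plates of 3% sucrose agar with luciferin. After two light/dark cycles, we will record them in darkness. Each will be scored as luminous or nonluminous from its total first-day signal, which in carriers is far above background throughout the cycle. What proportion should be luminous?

Review: The seedlings wait before measurement, and a holding period can leave physiological effects that last into an assay. In these wells, extra cycles damp later rhythms, delay peaks about an hour each and make fitting less reliable. A study of timing or robustness would need to shorten and match that stay.

To mislead you, however, those changes must affect the quantity scored. You ask only whether a seedling glows. A carrier with a late or flat rhythm still does, while a noncarrier has no luciferase. Proceed as written, and expect about three quarters, or roughly 144 seedlings, to be luminous.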